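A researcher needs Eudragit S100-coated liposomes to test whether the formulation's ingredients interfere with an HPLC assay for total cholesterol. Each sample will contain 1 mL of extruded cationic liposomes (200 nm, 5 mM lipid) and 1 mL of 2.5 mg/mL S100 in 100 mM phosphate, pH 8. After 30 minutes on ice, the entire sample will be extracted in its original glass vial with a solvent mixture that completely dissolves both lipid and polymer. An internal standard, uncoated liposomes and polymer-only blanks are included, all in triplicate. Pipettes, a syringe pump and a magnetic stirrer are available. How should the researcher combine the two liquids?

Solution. The choice of mixing method depends on whether anything it controls can reach the cholesterol peak. At pH 8, S100 is negatively charged and adsorbs to cationic liposomes. Addition rate and stirring can therefore affect coating uniformity, bridging and aggregate size. These would matter in a sizing or release experiment, but here the measurement is the ratio of cholesterol to internal standard after everything has dissolved.

First consider sampling. Aggregates could settle or stick to the glass, making an aliquot unrepresentative. However, the entire sample is extracted in its original vial, so it contains the same 5 micromoles of lipid and 2.5 milligrams of polymer wherever they have collected. Pump tubing or a stir bar would only introduce more surfaces on which to lose material.

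Next consider recovery. A dense coat or large clump could shelter cholesterol from a solvent that dissolved only lipid, making the result depend on particle structure. The stated solvent completely dissolves both components, so that structure disappears before injection. Nor should a brief local excess of polymer leave any chemical trace, because cholesterol will not react appreciably with it during half an hour on ice at this pH.

Last consider detection. Polymer could overlap a peak, alter the response or come out of solution in the mobile phase, and phosphate could contribute its own matrix effect. Those outcomes depend on final composition and chromatography, which are the same however the liquids met. They are also the interference the experiment is meant to detect, using the uncoated liposomes and polymer-only blanks for comparison. Slow addition would make that test no more informative.

The researcher should pipette 1 mL of S100 solution straight into 1 mL of liposomes in the glass vial, cap it, swirl briefly and place it on ice for the 30 minutes. It is very unlikely that the syringe pump or stirrer could improve the result, so neither is needed.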